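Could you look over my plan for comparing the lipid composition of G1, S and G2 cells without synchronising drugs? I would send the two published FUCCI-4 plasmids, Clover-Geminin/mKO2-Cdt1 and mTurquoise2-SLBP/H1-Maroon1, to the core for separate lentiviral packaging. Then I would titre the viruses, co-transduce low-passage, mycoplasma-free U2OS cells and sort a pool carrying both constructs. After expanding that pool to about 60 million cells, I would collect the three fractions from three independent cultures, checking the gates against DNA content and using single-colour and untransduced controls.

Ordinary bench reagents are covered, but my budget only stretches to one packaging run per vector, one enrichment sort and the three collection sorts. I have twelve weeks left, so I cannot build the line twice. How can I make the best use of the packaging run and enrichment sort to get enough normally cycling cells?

Your three fractions need only three of those four colours. Cdt1 marks G1, Geminin with SLBP marks S, and Geminin after SLBP has been degraded marks G2. H1-Maroon1 identifies mitosis by showing chromatin condensing under a microscope. An ordinary sorter measures total fluorescence, so it will see much the same Maroon signal in G2 and M.

That matters because the fourth reporter is a whole linker histone, expressed continuously. Extra H1 can alter chromatin and slow proliferation, and its cassette lengthens the vector, which tends to lower titre. Sorting for bright cells would favour those with the heaviest burden. During expansion to 60 million, they could stall or be overtaken by cells that have silenced the construct. I can't say this will happen in your U2OS cells, but you would find out only after spending both the packaging run and the sort.

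Other worries are already covered. Separate packaging prevents the closely related Clover and mTurquoise2 sequences from recombining within a shared virion, your single-colour controls handle spillover, and clean, low-passage cells make poor starting health unlikely.

There is one argument for keeping Maroon, which is that it shows the second construct is still expressed. An S phase cell that has silenced that construct is green without turquoise, just like a G2 cell. However, your DNA content check should expose substantial contamination of that kind, as would a growing share of G1 cells lacking turquoise. I don't think that convenience justifies the histone's risk. Either way, your G2 fraction will include a few mitotic cells.

So I would delete the IRES and H1-Maroon1 segment before packaging, sequence the resulting mTurquoise2-SLBP plasmid, and send it with the unchanged Geminin/Cdt1 vector. Allow two weeks for cloning, two or three for packaging and titring, and four for transduction, enrichment and expansion, which leaves about three for collection. At the enrichment sort, take a few hundred thousand cells with clear but moderate turquoise plus either orange or green, since demanding all three at once would select only a narrow slice of the cycle. Freeze some of that pool early, so that a failed culture doesn't cost you the line.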